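An evolutionary biologist would naturally assume that replicate populations sharing a smaller fraction of their mutated genes have evolved less repeatably. But fleeting mutations, each seen in only one population, swell the total without adding to the overlap. A treatment rich in them scores poorly even when its lasting changes are just as repeatable.

Likewise, a neuroscientist estimating how strongly activity propagates from slow imaging frames gets a lower value when few neurons are followed. Animals with sparser recordings then seem to have different brain dynamics. In both fields, the groups differ in a second quantity that feeds the score.

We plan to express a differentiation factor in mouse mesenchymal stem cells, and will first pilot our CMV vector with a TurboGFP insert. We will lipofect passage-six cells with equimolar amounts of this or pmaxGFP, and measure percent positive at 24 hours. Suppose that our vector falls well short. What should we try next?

These plasmids also differ in something besides the vector under test: the protein that makes a cell countable. Whenever a score depends on clearing background, a stronger signal earns more counts. Percent positive corresponds to the overlap or propagation score, and reporter brightness to the fleeting mutations or neuron count. We could therefore discard a sound vector because of an insert that we never meant to keep.

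The direction is known from experiment, though the evidence is limited. Replacing pmaxGFP's aggregating reporter with its nonaggregating relative TurboGFP lowers both brightness and percent positive, so the kit control looks misleadingly good. Mutations can be filtered and neurons subsampled afterwards, but this mismatch needs cloning.

1. Move our TurboGFP, with its translation start context, into the pmaxGFP backbone in place of the original reporter.
2. Transfect all three plasmids at equimolar amounts on several days, gating on a nonfluorescent plasmid.
3. Compare percent positive and intensity within each day.
4. If the TurboGFP plasmids match, keep our vector. If ours still trails, test its promoter and intron first.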